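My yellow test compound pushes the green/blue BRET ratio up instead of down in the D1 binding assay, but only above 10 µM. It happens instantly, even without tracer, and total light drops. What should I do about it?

Treat this as colour quenching and exclude the affected concentrations from your fit. Yellow compounds absorb blue donor light more than green, which raises the ratio while lowering total light. An instant effect without tracer cannot reflect tracer binding.

1. Confirm it by measuring the compound's absorbance in assay buffer across both filter bands. Also titrate it against the same luciferase without D1, where you should see the same shift. Luciferase inhibition alone would normally dim both channels proportionally.

2. If displacement is complete by 10 µM, simply stop the curve there, after checking that tracer-free wells are unaffected at that concentration.

3. If you need higher concentrations, run matched tracer-free wells at each one and subtract their ratios. This is only approximate, because absorption also scales the tracer signal, so check that the correction flattens a compound series run with tracer plus saturating unlabelled antagonist, such as 10 µM SCH 23390. Smaller well volumes can help by shortening the light path.

4. If the correction is large relative to your specific window, measure affinity by tritiated SCH 23390 filtration binding, which removes free compound before counting.

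A red tracer alone won't cure this, because the blue donor light would still be absorbed.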